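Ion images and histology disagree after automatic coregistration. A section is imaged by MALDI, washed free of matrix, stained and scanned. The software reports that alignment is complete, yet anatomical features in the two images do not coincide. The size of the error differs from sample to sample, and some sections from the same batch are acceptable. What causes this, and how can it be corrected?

The likeliest cause is that the algorithm has converged on a false match, because ion images and histology share little contrast. "Complete" usually means only that the calculation stopped.

To separate the causes, align one failed section manually with six to ten well spread landmarks and an affine transform.

- A good fit indicates poor initialisation or an unsuitable input image. Crop to one section, correct rotation and mirroring, mask off-tissue pixels, and rerun using an ion or principal component image with clear anatomy.
- Local mismatches indicate distortion during washing or staining. Exclude tears and folds, then apply a restrained B-spline warp. Gentler washes and poly-L-lysine coated slides reduce recurrence.
- A uniform offset between the ion image and the optical image used for acquisition indicates inaccurate stage teaching. Correct the shift, and in future use at least three fine fiducials surrounding the tissue.
- If outlines agree but certain ions spread beyond their structures, the analytes have delocalised. This requires drier matrix application, as registration cannot repair it.

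The most dependable fallback is to scan the slide after MALDI, before removing the matrix. Laser marks visible in brightfield or autofluorescence locate each pixel, and that scan can be registered to the histology. Verify every section on landmarks excluded from the fit, aiming for an error of about one MALDI pixel.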